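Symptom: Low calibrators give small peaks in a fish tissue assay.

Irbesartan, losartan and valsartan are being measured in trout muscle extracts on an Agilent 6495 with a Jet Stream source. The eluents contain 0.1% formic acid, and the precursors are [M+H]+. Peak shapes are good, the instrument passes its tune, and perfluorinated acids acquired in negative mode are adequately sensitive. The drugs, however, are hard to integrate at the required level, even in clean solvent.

Likely cause: The additive is limiting the response. Formic acid is the customary partner for positive ions, but most sartans can give around ten times more signal on this source with 1 mM ammonium fluoride. Further tissue cleanup cannot fix weakness that also appears in solvent.

Corrective action:

1. Make fresh eluents with 1 mM ammonium fluoride (37 mg/L) in place of the acid. The salt is toxic, and its solutions and waste should be kept away from acids.
2. Prepare a 5–10 ng/mL test mixture and inject 2 µL. Dilute it if a rise of tenfold or more would exceed the linear range.
3. Widen the acquisition windows to accommodate retention shifts, and enable both polarities.
4. Acquire replicates with formic acid, flush the system thoroughly, and acquire replicates with fluoride.
5. Compute gain = mean fluoride area / mean formic acid area for every analyte.
6. Select the additive according to the strongly affected analytes. Perfluorinated acids, like phenoxy acid herbicides, typically shift just 20–40% as [M−H]−, so they are poor indicators of whether the change worked. They can stay in the same injection.
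7. Run a dilution series to locate the level where the weaker transition reaches a signal-to-noise ratio of 10. A few tenths of a nanogram per milliliter is a plausible goal after optimization.
8. Evaluate trout extract as 100 × (spiked area − unspiked area) / solvent standard area. If this lies outside 80–120%, improve the cleanup. Retain labeled surrogates either way.

If the gain is only two or three: Repeat with a more dilute standard before accepting it as normal, since saturation compresses the ratio. A smaller gain can still be real. Not every sartan reaches tenfold, and that estimate has little confirmation across laboratories, so rely on your own ratios.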